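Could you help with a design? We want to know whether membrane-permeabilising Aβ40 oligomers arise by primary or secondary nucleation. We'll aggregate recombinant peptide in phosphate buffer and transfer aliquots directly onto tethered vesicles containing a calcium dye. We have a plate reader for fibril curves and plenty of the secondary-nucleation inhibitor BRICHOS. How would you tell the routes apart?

You'll be detecting a product by what it does, and any inhibitor will travel with it into the assay. An agent that impairs function as well as production makes its official target seem more important than it is. The Notch inhibitor DAPT is an example: it can also dampen calcium entry triggered by a Piezo1 activator, so responses needing only calcium may look Notch-dependent.

Likewise, if BRICHOS silences your oligomers, you could call them secondary whatever their source. With Aβ42 it neutralises the most potent population, which is mainly primary, while the secondary product is only partly reduced. I can only suspect this for Aβ40, but a loss larger than your fibril kinetics predict would be a warning. Check by adding BRICHOS to ready-made aggregates.

For origin, separate populations by influx per event and ask three things of each. Does it rise along with fibril mass, or well before? Does it dominate when about 2% seeds remove the lag? Does a chemically unrelated inhibitor of Aβ40 secondary nucleation reduce it? Assign it to primary nucleation if it comes early, is scarce with seeds and survives that inhibitor.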